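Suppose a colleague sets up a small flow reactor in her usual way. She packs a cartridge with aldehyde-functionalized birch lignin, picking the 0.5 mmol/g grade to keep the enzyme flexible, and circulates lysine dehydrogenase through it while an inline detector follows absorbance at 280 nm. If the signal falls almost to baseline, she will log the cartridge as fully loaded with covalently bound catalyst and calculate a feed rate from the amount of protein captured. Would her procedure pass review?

It needs revision, chiefly in the choice of packing. Lysine dehydrogenase on sparsely functionalized lignin has far less activity than on densely functionalized lignin, with a gap of around thirtyfold. Both capture nearly all the protein, so her detector would show the same reassuring fall for a poor cartridge as for a good one. Putting the powder in a cartridge does not change the surface that the enzyme meets.

The trace cannot establish covalent binding either. Lignin whose aldehydes have been quenched can still take up most of an enzyme by reversible adsorption. To measure that background, she would need to reduce a separate portion with borohydride before exposing it to enzyme.

The better procedure is to prepare the solid in a tube and pack it afterwards. She should start from lignin at about 1.5 mmol/g and coat it with polyethyleneimine, which is worth a further two- to threefold in activity. Each 0.5 g needs 16 h with 5 mL of branched 60 kDa polymer at 10 mg/mL in 100 mM bicarbonate, pH 10. After filtration, it is reduced for 1 h in 5 mL sodium borohydride at 1 mg/mL and washed. It then receives 5 mL of enzyme, at 0.5 mg/mL in 10 mM phosphate, pH 8, for 1 h at 25 °C, followed by another wash. Her log should describe this binding as reversible.

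Next she should pack the bed, feed lysine and NAD+, and measure NADH at the outlet at low conversion. Outlet concentration multiplied by flow rate gives the bed's activity, and dividing that by the activity originally offered gives the recovery. It will fall well short of the free enzyme's, so a feed rate calculated from captured protein would be much too fast.

She should repack with the coated 1.5 mmol/g lignin and set the feed rate from the measured NADH output.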